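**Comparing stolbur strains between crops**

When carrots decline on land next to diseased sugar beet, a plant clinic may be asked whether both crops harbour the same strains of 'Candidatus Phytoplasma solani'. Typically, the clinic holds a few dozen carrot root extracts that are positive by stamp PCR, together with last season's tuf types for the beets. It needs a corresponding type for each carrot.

Most analysts would begin with Tuf1f/Tuf1r, nest with fTufAy/rTufAy and digest with HpaII. In beet, that routine can lose close to half the infections at the amplification stage. It also merges tuf-d with tuf-b, potentially obscuring the very link being sought. Losses in carrot may differ, so measure them by counting the stamp-positive extracts that lack a clear band near 940 bp.

Move those extracts to a second primer system before preparing fresh DNA. Use fusAF1/tufBR1 for the first round and fusAF2/tufBR1 for the second, setting annealing temperatures by gradient on a known positive if necessary. This retrieves most failures in beet, and a small batch will show whether it does so in carrot.

Whichever system supplies the product, incubate one portion with HpaII at 37°C and another with TaiI at 65°C, the latter revealing tuf-d. Separate the fragments on 8% polyacrylamide with primer-matched standards of each type, and verify representative samples by sequencing. Give the yield of each system in the report, listing carrots that defeat both as partially genotyped.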